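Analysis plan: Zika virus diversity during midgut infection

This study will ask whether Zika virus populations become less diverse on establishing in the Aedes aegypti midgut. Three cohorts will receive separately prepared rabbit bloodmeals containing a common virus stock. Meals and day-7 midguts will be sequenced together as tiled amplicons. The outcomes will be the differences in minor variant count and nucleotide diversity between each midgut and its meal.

**Rationale.** Meals will be provisional baselines until their substitution profiles have been reviewed. In sheep blood containing chikungunya virus, certain batches produce extra low-frequency G>U calls that raise both of our outcome measures severalfold, even without acoustic shearing. This justifies checking Zika in rabbit blood, where a similar excess would overstate the narrowing in the midgut.

**Baseline review.** We will subsample meals and midguts to matched depth and call variants without excluding any substitution type. For each of the twelve types, we will divide the calls by the covered sites carrying the original base. A batch whose G>U value stands apart from those of other meals or midguts will be considered suspect.

**Contingency.** As exploratory remedies, we will first substitute an unaffected meal from the common stock, or stock that passes the same review. If neither exists, we will exclude G>U calls in the affected frequency interval from both sample types. Because this also deletes real variants, we will report both analyses and draw only their shared conclusions.

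**Default.** If G>U is similarly low in all samples, each midgut will be compared with its own unfiltered meal.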